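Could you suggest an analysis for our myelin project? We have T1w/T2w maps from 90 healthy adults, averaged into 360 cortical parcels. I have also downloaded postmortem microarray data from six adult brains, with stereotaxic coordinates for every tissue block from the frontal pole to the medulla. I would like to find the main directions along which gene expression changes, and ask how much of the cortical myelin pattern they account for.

Expression in each block partly reflects its position along axes that span the brain, possibly laid down in development. Cortex is a fairly uniform stretch of those axes, so cortical blocks alone can define them poorly. Keep the subcortex, brainstem, and cerebellum in the fit, even though your myelin map is cortical.

1. Correct donor effects across all structures together, preserving the differences between structures.
2. Run partial least squares (PLS) with centered expression as X and standardized (|x|, y, z) as Y. Cross-validate the component count, expecting about three, and check prediction in held-out donors.
3. Refit on every block and compute scores T = XR, where R is the fitted rotation matrix.
4. Only now select cortex. Interpolate its scores onto the surface by distance weighting and average within your 360 parcels.
5. Regress T1w/T2w on the scores jointly, using spin tests and a coordinates-only baseline.

Evidence for the whole-brain advantage rests on one atlas, so also run cortex-only PLS and bootstrap the difference in R².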